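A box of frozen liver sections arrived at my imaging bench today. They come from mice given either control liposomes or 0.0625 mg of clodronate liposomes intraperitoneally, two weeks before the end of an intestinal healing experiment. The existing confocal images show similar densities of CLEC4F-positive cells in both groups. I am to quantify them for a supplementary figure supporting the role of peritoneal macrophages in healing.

A quick density plot would suggest that the liver was untouched, when most of its macrophages may be new. This dose can empty the cavity without obvious neutrophil influx, yet enough reaches the bloodstream to remove most Kupffer cells by the next day. Their replacements acquire CLEC4F, so my microscope would count them just as it counts the originals.

I will stain spare sections for F4/80, CLEC4F and TIM4, with identical acquisition settings across groups. I must outline cells without using the TIM4 channel, or I will discard the newcomers. For each mouse, I will plot both cells per square millimetre and the proportion carrying TIM4. Equal density with a lower proportion points to replacement, although recruits that have already gained TIM4 will make me underestimate it.

I will also request liver and omentum taken 24 hours after injection. Evidence for omental loss is indirect, so it deserves a direct look. Unless an independent experiment, such as restoring cavity macrophages, ties healing to those cells, my legend will describe depletion affecting multiple tissues.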